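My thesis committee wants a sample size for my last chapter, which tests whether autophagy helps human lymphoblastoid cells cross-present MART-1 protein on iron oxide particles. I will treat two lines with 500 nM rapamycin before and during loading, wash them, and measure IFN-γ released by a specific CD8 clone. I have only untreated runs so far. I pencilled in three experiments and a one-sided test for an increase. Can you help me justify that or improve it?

Drop the one-sided test, because the likelier change is downward. Although rapamycin induces autophagy, treated lymphoblastoid cells can evoke weaker responses after washout, including responses to peptide that requires no processing. Normal survival, particle uptake and surface MHC-I do not rule this out. That expectation comes from one laboratory's work, so your first job is a pilot.

1. Give the pilot and all later experiments a minimal-peptide arm beside the particle arm, in each line, under vehicle and any dose you use. Titrate them to roughly equal, submaximal IFN-γ, as surplus peptide can mask inhibition. Without this arm, no number of repeats will answer your question.

2. Reduce each experiment to R = drug response / vehicle response for each antigen, and D = ln(R for particles) − ln(R for peptide). Assuming general inhibition multiplies both arms by the same factor, D removes it. Test mean D against zero. Finding significance in only one arm is no substitute.

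3. Give your committee n ≈ 8(s/d)² + 2, which provides 80% power at two-sided α = 0.05. The log effect sought is d, and s is its standard deviation across independent experiments. If s equals d, you need about ten experiments, and if it is twice d, about 34. Use ln(R) to size a test of the net reduction. Your chapter concerns processing, so size it on D.

4. Reserve wells for carryover. They should contain the clone, untreated peptide-loaded cells and supernatant from treated cells collected after washing.

5. Schedule an independent perturbation, with labelled-particle uptake and MHC-I measured throughout. Avoid staking the chapter on ATG5 knockdown, since hairpins can kill these cells and a null result after partial depletion is weak evidence.

If both arms sink together, report probable general suppression. If they diverge, exclude altered uptake before arguing for altered processing.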